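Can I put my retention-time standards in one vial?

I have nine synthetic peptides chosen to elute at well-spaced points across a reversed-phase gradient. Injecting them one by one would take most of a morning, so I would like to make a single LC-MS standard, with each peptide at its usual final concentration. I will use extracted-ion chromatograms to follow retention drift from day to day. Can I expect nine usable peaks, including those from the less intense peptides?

Make up the vial so that each peptide ends at its usual concentration, just as you propose. For each stock, the volume to add is the target concentration times the final volume, divided by the stock concentration. Bring the mixture to volume with your normal injection solvent, and yes, expect nine peaks.

Combining peptides does cause trouble in an ELISA, when they divide a fixed, saturating amount of coating in one well. A serum then typically gives less signal than it would on its best peptide alone, and some positives are missed. The outcome varies by lab, so people building those assays should choose their strongest peptides and compare the mixture, using its own cutoff, with separate wells on the same sera.

Your peptides each keep their full amount, and the column separates them before they reach the detector. No antibody has to bind a shared surface, so that concern gives you no reason to drop the less intense ones. Put all nine in the vial, inject your normal volume, and log each retention time from its extracted-ion trace.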